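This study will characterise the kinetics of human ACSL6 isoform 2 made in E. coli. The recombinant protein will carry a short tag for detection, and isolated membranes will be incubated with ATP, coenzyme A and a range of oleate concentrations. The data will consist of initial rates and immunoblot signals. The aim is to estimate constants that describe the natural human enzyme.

We will tag the N-terminus with hexahistidine, leave the C-terminus native, and verify the construct against untagged enzyme. Tagging the far end to spare the predicted membrane anchor can be costly: in this host, a C-terminal S-tag leaves roughly tenfold less activity per enzyme at 5 μM oleate than the N-terminal tag does. Because laboratories differ in what they find, we will measure the effect ourselves.

The cause is uncertain. Extra residues may restrict the small, mobile C-terminal domain that completes the catalytic site, although this has not been directly tested. Alternatively, this one fusion may misfold or aggregate in bacteria, and other tags or hosts might be harmless. Both possibilities lead to the same starting construct and the same control.

1. We will clone untagged, N-terminally His-tagged and C-terminally S-tagged versions in one vector. The first two will have a stop codon directly after the last native residue. All will be full length, because deleting about 40 N-terminal residues alters the kinetics.

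2. Each will be expressed alone, since the S-tagged protein suppresses the N-tagged protein when they are made together.

3. We will measure initial rates at 5 μM and saturating oleate in three independent membrane preparations, holding Triton X-100 under 0.1 mM to limit inhibition.

4. We will subtract the empty-vector rate and divide by ACSL protein, quantified throughout with the same anti-ACSL antibody.

5. We will proceed only if untagged activity stands clearly above the empty-vector rate.

This comparison will establish whether our tags affect activity, without identifying a mechanism. Doubtful values will be remeasured, with no correction factor applied. If all three versions agree, either tagged form may supply the kinetic curves. If just one agrees with the untagged enzyme, we will use that one. If neither does, we will report constants for the untagged enzyme.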